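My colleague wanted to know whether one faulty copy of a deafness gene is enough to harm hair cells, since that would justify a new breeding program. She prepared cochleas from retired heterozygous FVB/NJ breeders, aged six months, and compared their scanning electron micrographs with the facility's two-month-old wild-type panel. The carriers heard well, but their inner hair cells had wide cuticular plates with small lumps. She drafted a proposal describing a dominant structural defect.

Review: These images cannot establish dominance, because genotype and age differ together. Wild-type FVB/NJ plates can broaden and gain a knob from roughly four months while hearing stays good. Only one colony supports this, so check yours.

Before breeding, image six-month-old wild types at the same cochlear location and tilt, and rescore area and knobs against them. Settle doubtful lumps with transmission EM of radial sections, since normal plates remain uniformly dense while diseased ones may break up or shift aside. Claim a dominant defect only if carriers differ from these controls.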